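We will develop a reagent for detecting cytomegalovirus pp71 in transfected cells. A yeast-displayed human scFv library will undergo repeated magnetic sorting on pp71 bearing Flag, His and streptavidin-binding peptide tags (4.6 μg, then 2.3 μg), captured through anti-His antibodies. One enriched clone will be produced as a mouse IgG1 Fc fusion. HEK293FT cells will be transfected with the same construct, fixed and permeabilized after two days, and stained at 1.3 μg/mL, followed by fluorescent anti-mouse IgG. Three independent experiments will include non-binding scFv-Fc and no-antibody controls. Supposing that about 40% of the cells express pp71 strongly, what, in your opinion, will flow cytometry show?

Let's draw what the yeast encounter: pp71, its three tags, and the anti-His capture reagent. We then ask which of these our chosen clone is likely to recognize.

A tag binder would fool us, because the same tags are present in the transfected cells and neither control would expose it. However, pp71 has about 560 residues against roughly 50 to 60 for the tags, and the His tag is largely occupied during capture. Flag and the streptavidin-binding peptide remain accessible, but pp71 offers far more surface, including the folded patches that scFvs tend to favour. Tag binding is thus a minority possibility, and it would change our interpretation without changing the expected plot.

We could also enrich a binder to the capture antibody or beads, which would give no transfection-dependent staining. That is a real way to lose a clone, but the usual bead depletion and a check for antigen-dependent binding on yeast readily remove it before we make the fusion.

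Now let's follow the reagent into the cell. Much of pp71 is nuclear, and fixation can hide epitopes, but ordinary detergent permeabilization generally gives access, and overexpression leaves plenty of target. Our 1.3 μg/mL is roughly 12 nM of a bivalent reagent, a reasonable staining concentration. HEK293FT cells offer no mouse immunoglobulin or appreciable Fc receptors to raise the background.

We should therefore most likely see a clearly brighter population of around 40% of cells, with a spread of intensities reflecting transient expression. The remainder should sit near the non-binding scFv-Fc and no-antibody controls, which should both stay low. That would most plausibly be true pp71 detection, and staining cells expressing untagged pp71 or an unrelated protein with the same tags would confirm it before we distribute the reagent.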